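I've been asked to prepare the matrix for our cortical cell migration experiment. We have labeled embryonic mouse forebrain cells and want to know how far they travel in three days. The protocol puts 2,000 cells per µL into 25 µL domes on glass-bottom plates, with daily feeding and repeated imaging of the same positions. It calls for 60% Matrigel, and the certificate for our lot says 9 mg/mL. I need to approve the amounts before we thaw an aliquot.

Forebrain cells in that much Matrigel make me pause, because I would use far less for filling a small hole in mouse cortex. With a very dense suspension enclosed by tissue, 20% can be enough, while richer carriers can give variable grafts that meet the host poorly. Even there, reports are mixed, and I would test neighboring dilutions before committing.

But these domes stand on bare glass, and the cells are far too scattered to lend any support. There is no surrounding tissue for them to join. What I need is a gel that stays put when I feed it, since a slumping dome would shift cells and corrupt the tracks. The standard minimum of 3-4 mg/mL is the right guide.

The protocol gives 0.60 × 9 = 5.4 mg/mL, comfortably above that. For 200 µL, I'll combine 120 µL of Matrigel with 80 µL of cold medium containing 400,000 cells. I'll warm the domes until they set and check their shape after the first feeding. The recipe can go ahead unchanged.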